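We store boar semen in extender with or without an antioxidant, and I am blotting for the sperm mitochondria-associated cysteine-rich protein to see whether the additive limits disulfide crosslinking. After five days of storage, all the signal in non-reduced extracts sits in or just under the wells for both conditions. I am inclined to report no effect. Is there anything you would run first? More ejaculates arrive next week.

Yes, I would titrate the reductant. Both lanes are at the assay's ceiling, where sparsely and heavily crosslinked subunits look alike. Breaking only some bonds should free the sparsely linked ones first.

Extract without reductant, blocking thiols with 100 mM N-ethylmaleimide. Aliquot into SDS buffer at 0, 1, 4, 10 and 30% final β-mercaptoethanol. This range is unvalidated, but go high, since ordinary reducing buffer can leave such proteins partly assembled. Give all aliquots the same protein concentration, incubation time and heating. Run the two conditions adjacent at each dose, with a reductant-free lane shielding the untreated pair, and blot the wells too.

Divide oligomer signal by the sum of monomer, dimer and oligomer. Find the dose where plain-extender sperm show clear monomer and oligomer, then use it on independent ejaculates. Trust a difference only if oligomer gives way to monomer with increasing dose and the conditions keep their order wherever mixtures appear. Less surviving oligomer would suggest less crosslinking, without telling you the proportion assembled in intact sperm.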